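Dear Tomas,

A cardiac biologist would naturally assume that fibroblasts lacking an activation reporter's glow are resting. Early after a heart attack in mice, many are already activated, and the reporter has probably just not caught up. Comparing the two fractions then understates their differences.

A cortical anatomist may likewise assume that neurons without tracer from a descending tract project only within the forebrain. But small injections bypass the oldest neurons, skewing the inferred birth order. Each has mistaken the limit of a tool for the limit of a population.

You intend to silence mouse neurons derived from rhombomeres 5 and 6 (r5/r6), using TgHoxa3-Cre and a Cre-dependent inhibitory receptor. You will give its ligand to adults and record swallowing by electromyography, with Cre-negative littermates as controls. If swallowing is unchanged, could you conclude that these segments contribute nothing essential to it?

Your inference also needs the tool to reach everyone. Neurons without the receptor correspond to the dark fibroblasts and untraced cells, but yours could also keep the behaviour running, and you would discard a real contribution.

TgHoxa3-Cre leaves out caudal r6, so your result would say nothing about neurons born there. Unlike the heart reporter, it won't be put right by choosing a later day. Use MafB-Cre, which includes all of r6, and confirm its extent at embryonic day 11.5 beside TgHoxa3-Cre and Egr2-Cre, whose stripe locates r5. Verify receptor expression and silencing in your neurons. An effect unique to MafB-Cre would implicate caudal r6, once you have ruled out cells that switch MafB on later.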